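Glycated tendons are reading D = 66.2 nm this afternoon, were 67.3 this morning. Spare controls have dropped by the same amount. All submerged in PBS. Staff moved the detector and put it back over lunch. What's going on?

The detector almost certainly went back at a slightly different distance, and your processing is still using the morning calibration. An identical drop in controls argues against glycation, and submersion rules out drying. Your shift corresponds to the detector sitting about 1.7% further away, or 17 mm per metre of camera length.

- Ask the staff to run silver behenate at the exact sample position before anything else moves. Refit the distance, beam centre and tilt, check the mask, and reprocess everything since lunch. The controls should return to their morning value.
- If the distance turns out to be unchanged, check that the script is reading the right geometry file and wavelength, and that the sample cell has not moved along the beam.
- If you cannot get a standard, refit the beam centre from opposite reflections and use an unloaded control measured in both sessions as your reference. That means multiplying afternoon D values by about 1.017.

Your raw frames should be fine, so there is no need to repeat samples. Fibril strains also remain valid wherever the starting and loaded D were measured in the same geometry, because the scale error cancels. Keep both calibration files, and log the first frame number after the move so that the morning data keep their own calibration.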